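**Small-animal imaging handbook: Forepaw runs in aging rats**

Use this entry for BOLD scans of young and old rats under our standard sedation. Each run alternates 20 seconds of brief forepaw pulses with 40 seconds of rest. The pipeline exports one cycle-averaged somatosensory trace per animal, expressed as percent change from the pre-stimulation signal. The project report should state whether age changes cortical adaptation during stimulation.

These pulses arrive faster than a BOLD undershoot clears. Accumulating undershoots lower the late signal, so early-to-late declines can differ between ages that adapt equally.

1. Locate the onset peak, plateau and post-stimulation dip on the pooled trace, because human timings may not suit rats.
2. Average all three windows per animal, because the dip indicates how much undershoot has built up.
3. Compare plateaus among rats matched on dip, and fit plateau ~ age + peak + dip, to account for that buildup.
4. Report a surviving gap as supporting altered adaptation. Call a vanishing gap unresolved, because adjustment can remove real effects.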